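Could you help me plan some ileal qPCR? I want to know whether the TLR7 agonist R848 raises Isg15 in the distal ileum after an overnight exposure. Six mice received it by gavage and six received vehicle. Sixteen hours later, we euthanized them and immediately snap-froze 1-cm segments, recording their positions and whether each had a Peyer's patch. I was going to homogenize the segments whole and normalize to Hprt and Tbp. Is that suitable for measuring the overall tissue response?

Homogenize each frozen segment whole, directly in lysis buffer, as you intended. That sample represents the tissue you are asking about.

Extracting only the segment becomes misleading when ileum has spent many hours in culture. Villi then fall into the medium and can take the detectable response with them, so they have to be pelleted and assayed separately. Your sixteen hours passed inside the animal, and the tissue was frozen at dissection with its villi attached. You have no shed fraction to recover.

1. Use your records to select segments at a similar distance from the cecum, with the same Peyer's patch status in both groups. Patches change the mix of cells in a sample. If you assay both types, analyze them separately.
2. Hold the tubes on dry ice until you are ready, and disrupt each piece before it can thaw, since intestine is rich in RNases. Include treated and vehicle samples in every extraction batch.
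3. Purify the RNA with a DNase step, and check its concentration and integrity.
4. Reverse-transcribe equal amounts. Run Isg15, Hprt and Tbp in technical duplicate, with no-template and no-reverse-transcriptase controls. Confirm that amplification efficiencies are close to 100% and that neither reference shifts with treatment.
5. For each mouse, calculate ΔCq as the Isg15 Cq minus the mean of the two reference Cq values. Fold change is 2^−(mean treated ΔCq − mean vehicle ΔCq).
6. Compare the ΔCq values with an unpaired test, such as Welch's t-test, using six mice per group. Report the fold change with its confidence interval.

You can read the result as the change in whole ileum at sixteen hours. If it is flat, the usual follow-ups apply: verify the activity and dosing of the R848, and consider an earlier collection.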